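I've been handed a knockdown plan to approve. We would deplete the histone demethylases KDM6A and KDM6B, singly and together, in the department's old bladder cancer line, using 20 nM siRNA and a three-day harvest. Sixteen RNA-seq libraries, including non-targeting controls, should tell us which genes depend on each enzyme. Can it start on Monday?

The plan takes a stock's contents on trust. Lines maintained for decades accumulate changes that nobody chose, and these later pass for results. Wheat mappers meet this in a standard deletion line that retains markers from its supposedly missing segment, possibly on another chromosome, so those markers get mapped to the wrong place.

My risk runs the other way, since something presumed present could be gone. If one demethylase is missing, I would read an unchanged histone mark as redundancy and list off-target changes as its targets. I have no evidence of that in this line, but HepG2 has almost no mRNA for the normally widespread enzyme NSD1.

So Monday goes to confirming expression. I'll look up both genes in two untreated RNA-seq datasets, treating anything below about one part per million as suspect. Then I'll test our own cells by RT-qPCR and western blot beside a known expressing line, including a control without reverse transcriptase. If either enzyme is undetectable, its single and double arms go, and their libraries pay for independent siRNAs against the other.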